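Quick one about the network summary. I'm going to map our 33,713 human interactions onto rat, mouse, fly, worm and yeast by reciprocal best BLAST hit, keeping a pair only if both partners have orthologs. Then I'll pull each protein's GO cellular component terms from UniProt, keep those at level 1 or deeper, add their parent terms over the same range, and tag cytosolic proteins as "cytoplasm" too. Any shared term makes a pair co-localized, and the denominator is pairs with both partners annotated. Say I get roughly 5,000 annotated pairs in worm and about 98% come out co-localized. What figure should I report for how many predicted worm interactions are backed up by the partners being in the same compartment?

Following a protein through your pipeline, the ortholog step first discards poorly conserved proteins, and the annotation requirement discards poorly studied ones. What remains is enriched for intracellular housekeeping proteins. That raises chance overlap, and terms transferred from human orthologs add some circularity, but neither effect alone is likely to produce 98%.

The parent step can. Level 1 sits just below the ontology's root, so a nuclear protein and a mitochondrial protein both acquire terms such as "cellular anatomical entity" or, in older releases, "cell" and "intracellular". Both also inherit "organelle". Because any shared term counts, that pair passes despite occupying different compartments. The cytoplasm tag adds little by comparison. Your denominator then excludes unannotated proteins, which are the main ones that could have failed. Randomly paired proteins would probably score nearly as high.

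So I wouldn't report 98%, or about 4,900 pairs, as supported by co-localization. It mostly shows that both partners have an annotation, and the real figure can't be recovered from it. Rescore after mapping terms to a fixed set of distinct compartments, such as nucleus, mitochondrion, endoplasmic reticulum, Golgi, cytosol and plasma membrane, with broad ancestors excluded from matching. Then shuffle partners among the same worm proteins, preserving each protein's number of interactions, and check the result using experimental annotations alone. Report the observed percentage, the shuffled percentage and the number of pairs still scorable. The excess over shuffled pairs is your evidence of support.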